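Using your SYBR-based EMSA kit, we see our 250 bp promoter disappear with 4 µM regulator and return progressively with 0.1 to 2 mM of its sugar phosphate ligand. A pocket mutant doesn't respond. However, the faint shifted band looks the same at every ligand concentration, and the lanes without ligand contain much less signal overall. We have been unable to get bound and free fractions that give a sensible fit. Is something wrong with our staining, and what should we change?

Your staining is probably fine, although bound protein can reduce SYBR signal. More likely, 4 µM regulator is precipitating DNA and the ligand keeps it soluble. The shifted band stays constant, so the returning DNA comes from material your fit omits. The mutant shows only that ligand binding is needed, which fits both solubilization and release.

1. Image the wells and quantify free, shifted, well and smear signals separately, dividing by a protein-free lane on the same gel. Don't count missing DNA as bound. An EC50 from free DNA may only describe solubilization.
2. Spin wild-type and mutant reactions with and without ligand, comparing supernatant DNA before and after. Loss that ligand prevents supports solubilization. Treat a duplicate ligand-free reaction with 0.1% SDS and proteinase K, where full recovery confirms sequestration or masking.
3. Titrate protein from about 30 nM to 4 µM against the promoter and an unrelated fragment. If both vanish, suspect nonspecific aggregation and adjust salt or detergent. Where binding is specific and signal is conserved, repeat with eight to ten ligand concentrations, extending to 5 or 10 mM if needed. The complex should fall if release is real.
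4. Include DNA with the highest ligand concentration alone and a DNA dilution series to check linearity. Run protein alone too, since the faint band could be copurified nucleic acid.

For a measurable complex, use an end-labeled 40 to 60 bp operator probe on a 5 to 6% gel. Before claiming release, measure Kd by fluorescence anisotropy in cleared samples with no ligand, saturating ligand and a nonbinding analogue, lowering the protein if much pellets. The change should clearly exceed both replicate error and the analogue's effect.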